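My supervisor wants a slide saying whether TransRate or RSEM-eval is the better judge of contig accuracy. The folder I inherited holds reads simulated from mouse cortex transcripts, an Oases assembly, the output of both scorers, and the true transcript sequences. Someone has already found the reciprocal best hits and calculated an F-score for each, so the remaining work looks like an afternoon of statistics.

Cortex is rich in isoforms, so I expect some contigs to lie wholly within others. Their reads may all be credited to the longer version, leaving good sequences with terrible scores. F doesn't see redundancy. A lone pair of correlations could therefore crown a tool mainly for how it treats those cases.

I'll start with scatterplots to see whether bottom scores stretch into high F. I'll tag TransRate's lowest value and tentatively tag RSEM-eval impacts no greater than zero. Then I'll check the accurate tagged contigs for containment and near-zero assigned reads, remembering that other tagged contigs may be misassembled.

The slide needs two panels. One uses every matched contig, and the other omits anything tagged by either scorer. Each shows its sample size, two Spearman coefficients with averaged ties, and their gap with a paired bootstrap interval. Tagging rules and per-tool totals go in a footnote.

Showing only the cleaner panel would hide rows chosen by the scores I'm evaluating. If the panels favor different tools, my headline will be that bottom-scored contigs decide the ranking.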